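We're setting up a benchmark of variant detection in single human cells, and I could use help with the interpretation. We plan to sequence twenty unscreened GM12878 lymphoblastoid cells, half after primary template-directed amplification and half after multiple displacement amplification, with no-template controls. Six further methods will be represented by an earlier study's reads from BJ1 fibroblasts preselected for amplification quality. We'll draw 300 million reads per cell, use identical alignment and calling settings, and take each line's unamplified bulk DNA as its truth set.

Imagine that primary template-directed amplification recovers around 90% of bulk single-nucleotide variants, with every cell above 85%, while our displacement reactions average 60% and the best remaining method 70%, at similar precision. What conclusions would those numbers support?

The benchmark contains two comparisons of different strength. Primary template-directed amplification and displacement amplification share a cell line, laboratory, depth and pipeline, and neither group was screened. Their 30-point difference is therefore a direct comparison, and similar precision argues against sensitivity having been bought with looser calling.

The other six methods bring differences in cell type and handling. To overturn the ranking, these would have to cost the best competitor about 20 percentage points. Both lines are essentially diploid human cells, each is scored against its own bulk DNA, and read number and analysis are matched. Read length, library quality or cell-cycle state could plausibly shift recovery by a few points, as a rough estimate, but are unlikely to explain twenty. Moreover, preselecting the fibroblasts for good amplification favours the competitors. Even the worst unscreened template-directed cell exceeds the best remaining method's figure by more than 15 points.

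The numbers would therefore support the conclusion that primary template-directed amplification gives the highest recovery of bulk single-nucleotide variants among the methods compared, at 300 million reads and similar precision, and does so consistently across the ten cells without preselection. Its advantage over displacement amplification is directly demonstrated. Its lead over the other six is convincing, although the exact margin is approximate because those data come from another study. Reduced allelic dropout and more even coverage are the likely explanation. Accuracy for copy-number changes or mutations private to one cell would need separate evaluation.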